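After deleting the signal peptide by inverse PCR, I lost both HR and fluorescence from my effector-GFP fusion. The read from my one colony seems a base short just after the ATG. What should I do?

Pick four to six more colonies and sequence them. A missing base just after the ATG would shift the frame of both the effector and GFP, explaining both losses at once. This is common at inverse PCR junctions, because some primer molecules lack their 5′ base, and another colony is often correct.

While those grow, look at the chromatogram to confirm the deletion. Calls in the first 30 to 50 bases are unreliable, so read from a primer about 100 to 150 bases upstream. Also join your two PCR primers on the plasmid map and translate the predicted product through GFP. What you find decides the next step.

- If the design itself is a base short, every colony will be wrong. Reorder the offending primer so that the ATG runs directly into the first complete codon of the mature protein.
- If the design is right but you have no more colonies, or all have junction errors, repeat with fresh, preferably PAGE purified primers and a proofreading polymerase. Use about 1 ng of template and 25 cycles, then treat with DpnI, clean up, phosphorylate and ligate.
- If the junction keeps failing, amplify the mature coding region with an added ATG and clone it by Gibson or Golden Gate, which avoids blunt ligation.
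- If the base turns out to be present, sequence the whole plasmid, since the PCR could have damaged the promoter or GFP. That is worth doing on your final clone anyway.

Once you have a correct clone, infiltrate it beside the original construct and free GFP. Check fluorescence at about two days without the receptor, if you can, because dying cells lose signal, and score HR with the receptor over two to five days.

If fluorescence returns but HR doesn't, you may have removed residues needed for recognition, so try shorter deletions, especially if you cut more than about 30. Alternatively, the effector may need the secretory pathway to fold or may be recognised outside the cell. Restoring secretion with the PR1a signal peptide would test that requirement.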